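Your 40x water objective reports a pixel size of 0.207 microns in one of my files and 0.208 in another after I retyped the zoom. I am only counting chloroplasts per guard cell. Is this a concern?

No, this is not a concern, and you can pool the counts from both files. The difference is about 0.5%, or one nanometre per pixel, and most likely comes from the software rounding the retyped zoom to a slightly different value. The number of chloroplasts in a cell doesn't depend on that calibration. A guard cell chloroplast a few microns across spans roughly 10 to 20 pixels either way, which is plenty for counting.

There is no need to reimage or rescale anything. Even if you later measure cell length, a 20 micron cell would differ by only 0.1 micron if you applied the wrong value, and using each file's own calibration takes care of that. An automated size filter would shift by about 1% in area, which is also negligible. If you would like future files to match exactly, load the settings from an earlier image instead of typing the zoom.

What does affect the count is missing chloroplasts that lie above one another. Take a z-stack of chlorophyll fluorescence through the whole guard cell at steps of about 0.5 to 1 micron, and count while scrolling through the slices, because a maximum projection can merge neighbours and bring in mesophyll chloroplasts from below. Keep the signal below saturation so that touching chloroplasts stay distinct, and collect a transmitted light image to show which cell each belongs to. The Cell Counter plugin in Fiji lets you mark them as you go, so none gets counted twice.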